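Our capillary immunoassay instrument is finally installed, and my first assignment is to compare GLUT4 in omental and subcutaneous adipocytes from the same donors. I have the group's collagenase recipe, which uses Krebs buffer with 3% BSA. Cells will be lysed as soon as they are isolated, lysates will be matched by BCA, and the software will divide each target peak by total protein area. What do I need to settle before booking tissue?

I should isolate these cells with no BSA at any stage, including digestion. Capillaries change the separation, but I am still dividing by all the protein in the tube. Just 5 µL of our buffer brings 150 µg of albumin into a protein-poor lysate. Cellular input equals nominal input × (1 − f), where f is albumin's share, so unequal carryover could create a depot difference. Nonspecific binding to albumin could also give a peak near GLUT4. Extra rinsing is tempting, but three more rounds can leave both problems in place.

Here is my bench sequence.

1. I'll make 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin, pH 7.4, and add 0.05% collagenase I.
2. I'll shake minced fat in it at 37°C for 45–60 minutes and strain through 250 µm nylon.
3. The floating cells get three washes in DPBS containing 5 mM glucose and 50 µg/mL gentamicin.
4. I'll mix two volumes of cells with one of 1% SDS plus protease inhibitors, spin at 14,000 × g for 10 minutes, and draw the aqueous layer from under the fat.
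5. After BCA, I'll run a dilution series within the instrument's range. Each capillary's share of summed signal divided by its share of summed input should be close to 1. Matching duplicates won't establish this, since saturated peaks match too.

There is little evidence yet on yield without BSA, although no obvious loss is expected. I'll prepare one specimen both ways, compare cell recovery and run an anti-BSA antibody to locate albumin on this instrument. Any supposed GLUT4 peak that follows it is suspect. If someone later wants live cells for glucose uptake, that use needs its own validation.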